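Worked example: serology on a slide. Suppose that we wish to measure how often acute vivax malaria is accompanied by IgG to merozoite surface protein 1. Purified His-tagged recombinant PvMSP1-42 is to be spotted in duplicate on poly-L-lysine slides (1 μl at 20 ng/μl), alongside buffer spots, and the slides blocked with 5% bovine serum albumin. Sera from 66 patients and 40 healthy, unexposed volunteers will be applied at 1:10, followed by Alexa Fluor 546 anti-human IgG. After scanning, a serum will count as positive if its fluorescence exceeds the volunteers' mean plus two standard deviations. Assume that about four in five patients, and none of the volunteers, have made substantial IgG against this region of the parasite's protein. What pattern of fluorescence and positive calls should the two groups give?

We expect roughly 53 of the 66 patients to give bright duplicate spots, with intensities varying according to antibody level. The remaining 13 or so should resemble the volunteers, whose antigen spots will be dim. Buffer spots should be near background in both groups.

Could antibodies to the His tag produce the signal instead? To create this difference, they would have to be common and strong in patients yet absent from volunteers. The tag is only a few residues on a protein of about 42 kDa, and vivax infection gives little reason to make antibodies to it. Occasional incidental binding would occur in both groups and is already reflected in the cutoff. It might shift a borderline call, but it could not make most patients bright.

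The expected pattern therefore holds. About 80% of patients should score positive, and nearly all volunteers negative. One or two volunteers may just cross the line, because a cutoff of two standard deviations leaves a few percent of a negative population above it.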